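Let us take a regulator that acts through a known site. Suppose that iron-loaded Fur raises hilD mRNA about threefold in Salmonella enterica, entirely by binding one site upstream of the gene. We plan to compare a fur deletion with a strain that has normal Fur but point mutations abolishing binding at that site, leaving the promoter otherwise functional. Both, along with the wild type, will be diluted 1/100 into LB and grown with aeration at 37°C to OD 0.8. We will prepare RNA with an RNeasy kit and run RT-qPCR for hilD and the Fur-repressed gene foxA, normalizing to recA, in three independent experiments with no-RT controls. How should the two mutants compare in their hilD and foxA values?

The comparison depends on Fur being iron-loaded at harvest. Ordinary LB contains roughly 10 µM iron, and a culture at OD 0.8 is unlikely to have depleted it enough to inactivate Fur. The wild type should therefore show both hilD activation and foxA repression.

The other thing I considered is your reference gene. Deleting fur raises free intracellular iron, which can promote oxidative DNA damage in aerated cultures and induce recA. That would lower both normalized values in the deletion alone. However, recA would have to rise about twofold across the population to suggest a convincing extra effect on hilD, and I would expect a smaller shift in otherwise repair-proficient cells without added oxidant. It would be far too small to hide foxA derepression. Comparing recA Ct values at equal RNA input will show any substantial change.

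You should see similar hilD values in the two mutants, each about one third of wild type, or roughly 1.6 cycles later after normalization. They should differ clearly in foxA, which will be strongly elevated in the deletion but remain at the wild-type level in the site mutant, where Fur still represses its other targets.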